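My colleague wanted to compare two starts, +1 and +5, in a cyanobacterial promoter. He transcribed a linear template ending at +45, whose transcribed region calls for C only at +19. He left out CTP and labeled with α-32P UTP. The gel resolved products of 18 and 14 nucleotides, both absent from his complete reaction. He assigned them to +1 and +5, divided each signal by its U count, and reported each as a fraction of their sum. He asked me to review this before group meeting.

His analysis is sound. The thing to check in such an experiment is whether RNA from the downstream start could end up in the longer band. Polymerase sometimes passes a position needing the omitted nucleotide and halts at the next one. If those stops are separated by the same distance as the starts, the product mimics upstream initiation. That band would then set only a ceiling until its 5′ end was tested, preferably with the downstream start's γ-labeled nucleotide.

Here that would require a second C at +23, but his template calls for C only once. The halted products are 19 − 1 = 18 and 19 − 5 = 14 nucleotides long. Any polymerase slipping past +19 can continue to the template's end, giving about 45 or 41 nucleotides, far from either band.

His complete reaction argues against abortive products, and dividing by U content properly corrects for unequal labeling. He can present the fractions as calculated, with the usual assumption of similar turnover at both starts. No further experiment is needed.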